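Seeing one bright nerve tract and one empty tract in a mouse carrying a fluorescent reporter, you might conclude that the labelled neurons use only the first. A stronger viral label can reveal axons in the second. The weaker label probably shows only dense bundles.

Likewise, a bacterial genetic switch can seem unable to remember a half-hour chemical pulse at the dose used for long exposures. A higher dose can flip it, probably by inactivating its repressor sooner. Both tests succeed on an easy case and are too weak for a harder one.

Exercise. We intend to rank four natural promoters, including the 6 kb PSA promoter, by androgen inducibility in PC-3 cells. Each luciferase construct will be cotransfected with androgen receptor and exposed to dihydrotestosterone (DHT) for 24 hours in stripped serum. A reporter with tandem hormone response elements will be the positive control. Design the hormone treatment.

Solution. One ready responder is being asked to vouch for several whose thresholds may be higher. The control resembles the bright tract or the long exposure, and the natural promoters resemble the faint axons or the short pulse. A dose that satisfies the control could get inducible promoters ranked as inert. As with the switch, the thing to strengthen is the stimulus, since a brighter label cannot reveal induction that hasn't occurred.

Promoters can differ greatly in their DHT requirement, despite sharing a high-affinity receptor. In COS-7 cells, 1 nM can drive tandem elements well and barely move PSA, which then rises steeply by 10 nM. Reports are mixed, so treat this as a possibility to test in PC-3. Give every construct vehicle and 0.1, 1, 3, 10, 30 and 100 nM, with receptor-free controls at the top dose. Add 2 and 5 nM if the rise falls there, and report sensitivity and maximum induction separately.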